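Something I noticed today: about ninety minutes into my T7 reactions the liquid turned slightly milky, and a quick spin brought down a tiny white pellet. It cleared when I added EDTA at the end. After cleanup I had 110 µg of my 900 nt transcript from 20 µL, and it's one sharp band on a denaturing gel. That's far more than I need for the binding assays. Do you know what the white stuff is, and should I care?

It's almost certainly magnesium pyrophosphate, and you needn't worry about it. Each nucleotide that T7 adds releases one pyrophosphate, which binds magnesium and precipitates once enough builds up. EDTA takes the magnesium back, which is why it cleared. Cloudiness is common in productive reactions, and at 5.5 mg/mL with one sharp band, yours worked very well.

The precipitate can slow transcription by removing free magnesium, and it can carry some RNA down with it, but neither has cost you anything you need. Use this batch as it is.

For future preps, a few things are handy to know:

- Keep adding EDTA before cleanup, since dissolving the pellet releases any trapped RNA. Slightly more EDTA than magnesium is enough, usually about 30 to 50 mM final.
- If you treat with DNase, do it before the EDTA, because the enzyme needs divalent cations.
- Add the EDTA before any heating step, as hot magnesium cleaves RNA.
- If you ever want a clear reaction, perhaps when scaling up, include inorganic pyrophosphatase at about 1 to 5 U/mL from the start. It sometimes raises the yield too, but there's no reason to change your recipe now.

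For the binding assays, you have roughly 380 pmol of transcript, which makes about 3.8 µM in 100 µL. If that figure came from A260 after a simple ethanol precipitation, leftover nucleotides can inflate it, so check it with an RNA dye assay before relying on it for affinities. After a column cleanup, the reading should be fine.

Store the RNA in single-use aliquots at minus 80 °C. If binding depends on its structure, refold each aliquot the same way: heat it at about 70 °C for three minutes without magnesium, let it cool, then add your magnesium-containing binding buffer and allow 15 to 20 minutes at assay temperature.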